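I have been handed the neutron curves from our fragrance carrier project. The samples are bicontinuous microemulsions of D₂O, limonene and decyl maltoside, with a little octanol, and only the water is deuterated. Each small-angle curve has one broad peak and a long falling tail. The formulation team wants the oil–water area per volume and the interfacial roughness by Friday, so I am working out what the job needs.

I could simply fit I = Kq⁻⁴exp(−q²t²), but maltose headgroups probably add scattering that lowers roughness t and inflates S/V, even in a good fit. So I'll subtract an independently constrained background and see whether q⁴exp(q²t²)I levels off. Then I'll compare S/V with the Teubner–Strey peak period d through a = (d/2)(S/V)/[φ(1−φ)], where φ is oil's share of oil plus water. Values well above 6–7 suggest inflation. With a plateau, I'll label both numbers apparent. With a persistent shoulder, I'll withhold them and report d and the correlation length.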